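Can less sample reveal more? DNA extracted from sheep nasal swabs can inhibit the PCR test for a respiratory bacterium, possibly because it includes so much background DNA. A tenfold dilution can then uncover carriers that the neat extract misses. Whenever we load more sample, we also load more of whatever hinders its measurement.

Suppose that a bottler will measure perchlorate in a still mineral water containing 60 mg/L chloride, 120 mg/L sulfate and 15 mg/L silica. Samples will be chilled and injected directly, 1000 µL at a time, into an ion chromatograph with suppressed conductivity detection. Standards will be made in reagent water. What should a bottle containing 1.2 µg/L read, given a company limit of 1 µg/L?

The bottled water brings abundant companions that the standards lack, so any signal they obscure will be counted as missing analyte. The large injection corresponds to the neat extract, and the major anions to the inhibitor. Their action is different, however: they form a huge peak, on whose tail perchlorate is distorted and poorly integrated.

Even in tap water, perchlorate near 1 µg/L can read 30–50% low, with greater losses at larger volumes and lower concentrations. If this mineral water behaves similarly, the bottle would read about 0.6–0.8 µg/L and wrongly pass, however closely the replicates agreed.

Laboratories report mixed results, so test that suspicion. Spike a similar perchlorate-free water at 1 and 5 µg/L, inject 500, 700 and 1000 µL, and divide each response by that of an equal reagent-water standard. Choose a volume giving adequate sensitivity and 85–115% recovery. Dilution, which rescues the swabs, would leave too little perchlorate here, so confirm borderline bottles by matrix-matched calibration or mass spectrometry.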